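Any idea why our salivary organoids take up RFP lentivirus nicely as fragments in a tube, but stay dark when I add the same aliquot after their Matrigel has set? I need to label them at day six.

Set Matrigel is the likely barrier, because lentivirus barely diffuses through it. Fragments also expose more cell surface than closed organoids do.

On day six, release them intact with cold Cell Recovery Solution for about 30 minutes, using BSA-coated wide-bore tips. Add concentrated virus with 4 to 8 µg/mL polybrene and 10 µM Y-27632, incubate for four to six hours at 37°C, then wash and re-embed. Include some fragments as a positive control. Expect mostly outer cells to be labeled, with RFP appearing two to three days later.

If they cannot be moved, grow them on top of Matrigel so the virus can reach them. Or seed them shallowly in Matrigel mixed 1:1 with packed 0.5 wt% alginate microgels, which lets lentivirus in after setting. Pilot growth and labeling first, since salivary organoids may respond differently. If you need uniform color on day six itself, transduce fragments beforehand, using a doxycycline-inducible RFP switched on around day four or five if timing matters.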